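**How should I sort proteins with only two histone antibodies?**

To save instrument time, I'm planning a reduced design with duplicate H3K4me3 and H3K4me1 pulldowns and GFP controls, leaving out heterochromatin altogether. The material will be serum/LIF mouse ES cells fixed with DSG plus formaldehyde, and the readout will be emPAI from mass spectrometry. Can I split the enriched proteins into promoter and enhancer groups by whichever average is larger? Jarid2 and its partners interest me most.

**Best answer**

Mark Jarid2 and all other Polycomb subunits for separate review before splitting anything. Jarid2 is part of PRC2, which binds promoters in cells prepared like yours but gives slightly more signal with H3K4me1 than with H3K4me3. Your reduced design rests on that very comparison, so taking the larger average invites a false enhancer assignment.

Divide the H3K4me3 score by the H3K4me1 score for every protein, one replicate at a time, since the direction of a small lean may differ in your hands. Use Polr2a as your promoter reference and Esrrb as your enhancer reference. If you can't tell their ratios apart, fix the pulldowns before going further.

Put PRC2 in the promoter group if H3K4me3 wins convincingly. Otherwise let ChIP-seq decide, and leave it unassigned if you have none. Seeing Suz12 and Ezh2 follow Jarid2 adds no independent evidence, because they come down together.

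Sort the remaining proteins with clear margins as planned, and make a third, ambiguous group for close scores that ChIP-seq doesn't resolve.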